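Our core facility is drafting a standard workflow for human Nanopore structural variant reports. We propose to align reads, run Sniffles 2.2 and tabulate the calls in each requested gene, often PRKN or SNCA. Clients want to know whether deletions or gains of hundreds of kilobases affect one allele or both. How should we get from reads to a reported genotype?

Read depth tracks copy number whether or not a variant gets called. Default Sniffles can list one PRKN deletion while its coverage filter rejects a larger one opposite, producing an apparent carrier. The evidence survives in the alignment, so rerunning with `--long-del-coverage 1.5 --long-dup-coverage 1.1` recovers it. Verify added calls using depth and junction reads.

Large SNCA gains also alter depth, but escape calling despite tuning and realignment. Optical mapping detects them.

The workflow should therefore require both runs and a depth plot, with unexplained shifts sent for optical mapping before sign-off.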